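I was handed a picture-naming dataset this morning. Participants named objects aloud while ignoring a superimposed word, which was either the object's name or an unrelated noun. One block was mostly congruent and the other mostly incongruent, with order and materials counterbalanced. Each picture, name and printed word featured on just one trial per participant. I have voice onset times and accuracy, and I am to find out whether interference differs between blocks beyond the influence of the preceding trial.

My default is previous-trial adjustment, which falls short when distractors recur: a word can retrieve its last response from several trials back, and uneven response matches can imitate control. Evidence for that is mixed, so with recurring words I would test it by adding a response-match predictor.

Here, though, each word occurs once, as a quick duplicate count can confirm. No word has an earlier response to retrieve. I will fit the usual multilevel model, `cong * block_type + cong * prev_cong`, excluding errors and post-error trials, and report the block interaction with its confidence interval.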